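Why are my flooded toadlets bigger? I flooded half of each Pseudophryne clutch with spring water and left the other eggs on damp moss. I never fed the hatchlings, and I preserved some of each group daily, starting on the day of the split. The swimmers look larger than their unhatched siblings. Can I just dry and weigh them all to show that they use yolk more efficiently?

Look inside them before they go in the oven. Tadpoles given no food can still graze biofilm and swallow debris. Within two days they may have full guts and be passing feces, while siblings on land are still full of yolk.

Photograph each animal's underside through a dissecting scope, opening any belly you cannot see through. Give separate scores for yolk, foreign contents and feces, with the moss group as your reference.

Find the first day with signs of ingestion and use only earlier samples for efficiency. That is dry tissue gain divided by dry yolk loss, per clutch and treatment, with gut contents excluded. Cleaning out older tadpoles won't undo growth from digested food.

If the swimmers were already larger before foreign material appeared, yolk use is a reasonable explanation. Otherwise, say they grew more in water and that yolk use, incidental feeding or both could be responsible.

The evidence for this is descriptive and limited to one species. Even a brown gut won't tell you how much growth food supplied.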